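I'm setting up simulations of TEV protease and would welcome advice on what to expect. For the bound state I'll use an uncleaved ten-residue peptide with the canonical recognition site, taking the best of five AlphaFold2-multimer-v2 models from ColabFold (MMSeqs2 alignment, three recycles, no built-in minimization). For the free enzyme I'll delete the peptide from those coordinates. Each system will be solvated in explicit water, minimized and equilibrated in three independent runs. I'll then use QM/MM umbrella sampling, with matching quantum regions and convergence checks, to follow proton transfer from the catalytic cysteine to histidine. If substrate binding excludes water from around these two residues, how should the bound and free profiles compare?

Let's follow the proton. We start with neutral Cys151 and His46 and finish with a thiolate and an imidazolium, so we are separating charge. Nearby water stabilizes that product much more than the neutral pair, particularly by hydrogen bonding to sulfur. If the peptide displaces that water, we lose some of that stabilization.

Now we ask whether the enzyme actually sees a properly bound peptide. A prediction could misplace it, and a shift of one residue would spoil the comparison. But this is the canonical sequence in a well-defined groove, with crystallographically known recognition contacts, so a gross error is unlikely. We can confirm that the P1 glutamine sits by His167 and Thr146 and that the scissile bond lies beside Cys151. Small clashes in the unrelaxed model should disappear during our minimization, and the peptide cannot be cleaved during classical equilibration.

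Next we take the free enzyme's view. Its peptide has just vanished, so could it still behave as though bound? We solvate after deletion, and water fills an exposed groove in roughly picoseconds to a nanosecond, well within ordinary equilibration. Slower loop motions may retain some memory of binding and alter the size of the difference, but they would need to keep the catalytic pair dry to erase the hydration contrast. That is unlikely at this accessible site.

We should therefore expect proton transfer to be less favourable in the bound enzyme. Setting the neutral state to zero in each profile, the bound ion pair should lie higher, probably with a higher forward barrier and a shallower well, perhaps only a shoulder. Substrate hydrogen bonds may repay part of the lost hydration, so the magnitude must come from the calculation. The free enzyme should stabilize the ion pair better, although it need not favour it over the neutral state.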